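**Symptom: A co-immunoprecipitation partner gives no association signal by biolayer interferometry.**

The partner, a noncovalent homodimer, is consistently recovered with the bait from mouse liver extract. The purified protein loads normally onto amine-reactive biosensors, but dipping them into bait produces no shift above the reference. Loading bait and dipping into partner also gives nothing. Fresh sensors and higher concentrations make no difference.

The partner was dimeric in both layouts. Bait that captures free subunits in extract through their contact surface would find that site covered each time.

**Action:** Couple sparsely, favoring one attachment per dimer. Dip into 10 mM glycine for 30–60 seconds, lowering the pH from 3 toward 2 as needed. Confirm in buffer that half the loading shift remains, then retest bait, including an unrelated acid-treated protein as a control. Reject the partner only if halved sensors also show no specific binding. How commonly this cause occurs is unknown.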